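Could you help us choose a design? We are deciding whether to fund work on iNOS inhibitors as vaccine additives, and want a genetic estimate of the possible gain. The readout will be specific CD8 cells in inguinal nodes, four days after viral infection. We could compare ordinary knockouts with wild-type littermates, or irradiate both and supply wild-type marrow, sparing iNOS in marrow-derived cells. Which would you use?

The second design looks more selective, but a selective tool can damage things it was supposed to spare, and its target then takes the blame. One influenza polymerase mutant made to lose RNA cap binding also loses a host partner. Its faster movement, probably due partly to that second loss, falsely implicates cap binding.

In your chimeras, the extra casualty can be lymphocyte trapping. On the little evidence available, inflamed nodes can fail to swell in irradiated iNOS-deficient hosts, whereas intact knockouts swell normally and hold roughly twice the usual number of specific cells. Poor recruitment could turn that gain into an apparent loss, and you might drop a useful target.

Use the ordinary knockouts for this decision. If you later need chimeras to locate the effect, run unirradiated mice beside them and include uninfected animals of every type. Divide each group's infected geometric mean node cellularity by its uninfected value, and interpret specific counts as expansion only when those ratios are comparable.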